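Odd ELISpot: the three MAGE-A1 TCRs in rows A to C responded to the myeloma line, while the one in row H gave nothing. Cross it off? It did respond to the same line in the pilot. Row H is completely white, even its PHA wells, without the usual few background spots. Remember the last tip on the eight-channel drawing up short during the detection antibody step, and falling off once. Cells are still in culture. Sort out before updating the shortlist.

Don't cross it off. Row H almost certainly missed its detection antibody, so I'll mark it "technical failure, repeat pending". A TCR that simply didn't see the myeloma line would still give PHA spots, and the missing background fits the tip that drew short and fell off. The pilot remains the only valid result for this receptor.

Dead or omitted T cells are a distant second, and a count and viability check on the culture today will help with that. Restaining the developed row wouldn't give counts I could rank on, so with cells still growing, the simplest answer is a small repeat.

- Check the eight-channel first by dispensing dye or weighing water, and look at the last nozzle and its seal. If it still draws short with firmly seated tips, borrow another and send this one for service.
- Coat a plate today, stain the cells for the introduced TCR, and rest them overnight without IL-2 to keep background down.
- Run the row H TCR in a middle row beside one of the three responders, in triplicate at the original cell numbers. Include T cells alone, the myeloma line, an HLA-matched MAGE-A1-negative line, peptide-pulsed targets and PHA, plus mock T cells against the myeloma line.
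- Set up a parallel coculture and freeze the supernatant, so I have an interferon gamma ELISA to fall back on.

If it responds to the myeloma line with clean negatives, it stays on the shortlist. If PHA and peptide work but the line gives nothing while the comparison TCR responds, that's a real negative and a reason to move it down. If only PHA works, I need to look at TCR expression, and if PHA fails again, I need fresh cells.

The three in rows A to C can go on the shortlist now, provided their own controls were clean.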